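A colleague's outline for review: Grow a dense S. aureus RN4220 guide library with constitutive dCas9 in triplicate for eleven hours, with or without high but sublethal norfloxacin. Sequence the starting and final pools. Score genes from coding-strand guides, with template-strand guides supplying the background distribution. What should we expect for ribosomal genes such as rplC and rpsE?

Expect many ribosomal genes to be unscorable, with their coding-strand guides lost from both arms. Your proposed background may contain the missing signal: mildly repressing template-strand guides persist, and for many ribosomal genes they raise relative fitness under several bactericidal drugs.

Use intergenic guides as the null instead. Keep coding-strand scoring, but where those guides have under 10 reads in both arms, report labeled template-strand scores separately. Direction varies by gene and drug, and unequal doublings can mimic protection, so check gains by counting colonies with and without norfloxacin alongside a non-targeting strain.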